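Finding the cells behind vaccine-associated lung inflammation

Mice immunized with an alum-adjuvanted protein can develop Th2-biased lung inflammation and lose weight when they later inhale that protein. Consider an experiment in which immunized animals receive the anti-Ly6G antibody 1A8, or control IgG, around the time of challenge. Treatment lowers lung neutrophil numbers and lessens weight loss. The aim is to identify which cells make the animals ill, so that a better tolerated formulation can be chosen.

Confirming neutrophil removal leaves open what else was removed. Th2 responses recruit eosinophils, many of which may display Ly6G and disappear during treatment. The proportion is not well established across models, so measure it in challenged animals given no 1A8, using a fluorescence-minus-one control.

The decisive step is to enumerate eosinophils in both groups. Select CD11b-positive, Siglec-F-positive, CD11c-low events with high side scatter, and verify them on cytospins. Leave Ly6G out of the gating, because requiring negativity excludes the very cells at risk. Apply percent loss = 100 × (1 − treated count / isotype count) to absolute numbers of eosinophils, neutrophils and CD4 T cells.

A drop in eosinophils, whether from direct depletion or reduced recruitment, calls for an anti-CCR3 arm with a matched control. This must leave neutrophils intact while equaling or exceeding the eosinophil loss caused by 1A8. If only 1A8 protects body weight, a neutrophil contribution is supported. If both protect, that contribution remains unresolved, and giving 1A8 to eosinophil-deficient mice can reveal it. Meanwhile, attribute the protection to anti-Ly6G treatment.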